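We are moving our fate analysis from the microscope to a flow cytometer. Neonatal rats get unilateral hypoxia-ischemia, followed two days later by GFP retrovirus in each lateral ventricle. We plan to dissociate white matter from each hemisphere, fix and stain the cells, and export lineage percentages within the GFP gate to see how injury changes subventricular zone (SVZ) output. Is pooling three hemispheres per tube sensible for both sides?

**Best answer:** Equal pools will probably leave your injured tubes short of GFP events. Labeling depends on the accessible cells dividing when the virus arrives. Most are progenitors, which the insult has just depleted, and the expanding stem cells are too uncommon to be likely to compensate. Changing instruments does not restore the missing founders.

1. Pilot the labeling at 48 hours after injection. Dissect the SVZ, where most labeled cells still sit, and use counting beads to estimate GFP cells per hemisphere. Divide injured by contralateral to obtain R. Pool around 3/R injured hemispheres for every three contralateral ones.

2. Obtain R again at the final harvest, correcting for pool size. An early deficit suggests fewer founders or immediate death, and a deepening deficit suggests impaired survival or expansion. Use companion animals to count dividing SVZ cells at injection and to stain for apoptosis later.

3. Process hypoxia-only shams alongside them, since the contralateral hemisphere was also hypoxic and needs checking as a baseline.

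4. Wait about three weeks before classifying fates. Validate GFAP staining for astrocytes and GST-pi staining for oligodendrocytes on your cytometer. Give dim and double-negative events their own gates, as these cells may be immature.

5. Export cells per hemisphere as well as percent of GFP. For any lineage, the count ratio equals endpoint white matter R × (injured percentage / contralateral percentage). If R were 0.25, a lineage would need four times its usual share just to break even.

6. Consider selective loss of founders or progeny before calling a shift between gates a change of fate.

Support for the deficit is limited to small groups, one injury model and one injection time. It may not extend to milder insults, adults, other labeling times or vectors that infect nondividing cells. Check your R against a few sections too, because injured tissue may dissociate differently.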